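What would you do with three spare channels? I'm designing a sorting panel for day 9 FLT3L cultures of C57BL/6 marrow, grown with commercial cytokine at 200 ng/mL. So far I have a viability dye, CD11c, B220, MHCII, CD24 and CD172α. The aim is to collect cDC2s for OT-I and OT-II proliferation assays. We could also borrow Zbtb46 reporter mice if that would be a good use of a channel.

Spend them on CD115, CX3CR1 and CD83. The first two matter most, because around half of the MHCII-high cDC2 gate in FLT3L cultures can be DC-lineage precursors carrying both. These outdo cDC2s at antigen uptake yet are weak at priming naive T cells. They already express Zbtb46, so the reporter won't exclude them.

Block Fc receptors for 20 minutes and stain for 30, both at 4°C. Gate live CD11c+ B220− MHCII-high CD24-low/negative CD172α+ cells, then plot CD115 against CX3CR1. Give each new marker a fluorescence-minus-one control.

The pattern comes from one laboratory's high-dose, homemade FLT3L and isn't established at your dose, so try the panel on an unstimulated day 8–9 culture. If few cells are double-positive, verify the antibodies on fresh marrow monocytes and use your original gate. If many are, compare OT-II priming and survival among double-positive, double-negative and unsplit cells, with the double-negative fraction as your first choice for cDC2s.

For OT-I work, also divide the double-negative cells by CD83 and collect the mature CD83+ ones, which prime CD8 cells far better.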